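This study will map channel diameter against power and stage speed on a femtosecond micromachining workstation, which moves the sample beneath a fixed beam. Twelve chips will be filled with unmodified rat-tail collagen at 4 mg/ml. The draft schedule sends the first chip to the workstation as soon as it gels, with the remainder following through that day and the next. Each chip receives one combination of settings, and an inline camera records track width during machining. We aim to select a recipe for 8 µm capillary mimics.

The schedule will be amended so that every chip rests, hydrated, for about 24 hours between gelation and machining. Laser-generated bubbles open the lumens, and freshly gelled collagen closes again as they collapse. Under the draft, settings tested first could be rejected merely because their gels were young. Randomising the order would still waste those chips.

Casting will therefore be staggered, using chips treated with aminosilane followed by glutaraldehyde, and age at machining will be logged.

The primary outcome will be confocal reflectance diameter after the gas has cleared. Inline camera widths will be excluded, because bubbles can hold a failing channel open for up to two hours. The secondary outcome will be end-to-end passage of 0.5 µm fluorescent beads. Closed channels will count as failures and prompt a check of the age log.

We will plot diameter against power divided by speed, separately for each depth, and select a setting that reliably gives perfusable 8 µm lumens.

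The resting period has only qualitative support. Any shorter interval must first pass the same checks using identical channels in gels of different ages.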